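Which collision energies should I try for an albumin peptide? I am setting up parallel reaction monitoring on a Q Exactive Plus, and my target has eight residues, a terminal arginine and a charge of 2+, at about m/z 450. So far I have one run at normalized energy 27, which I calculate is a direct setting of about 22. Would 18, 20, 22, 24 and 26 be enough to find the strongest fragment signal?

Your whole range is probably too high. Short, doubly charged peptides ending in arginine usually perform best there at a direct setting of 10-12, likely because they split easily and harder collisions destroy the useful fragments.

Inject first at 10, your instrument's lowest setting, then go up in twos until the summed fragment area clearly drops. Don't wait for a bell-shaped curve. If 10 wins, use it and note that the true optimum may be below the available range. This guidance rests on few peptides, so let your own series decide.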